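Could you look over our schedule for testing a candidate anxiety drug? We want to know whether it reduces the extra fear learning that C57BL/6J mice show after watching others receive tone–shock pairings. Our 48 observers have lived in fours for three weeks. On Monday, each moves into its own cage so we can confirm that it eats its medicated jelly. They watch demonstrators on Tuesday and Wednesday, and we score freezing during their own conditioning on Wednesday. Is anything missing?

The most important change is to cancel Monday's move into separate cages. In this strain, isolation starting just a day before observation weakens later fear acquisition. Your vehicle group could lose part of the very response you want the drug to reduce.

1. On Monday, move each intact foursome into a clean cage, apart from the demonstrators.
2. Train the mice beforehand to eat plain jelly promptly, so that each dose requires only a few minutes of separation.
3. Before the first observation, give each observer five minutes in the chamber with one priming shock of 0.5 mA for two seconds.
4. Return everyone to their usual cagemates on Tuesday night.
5. After Wednesday's observation, hold each mouse alone for about 15 minutes, then give five tones and five pairings.

Cross drug and vehicle with shocked and tone-only demonstrators, and test that interaction on percent freezing in trials 7–10. The housing evidence is thin and comes from young mice, so first confirm that your grouped, vehicle-treated observers show a clear boost without reaching the ceiling.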